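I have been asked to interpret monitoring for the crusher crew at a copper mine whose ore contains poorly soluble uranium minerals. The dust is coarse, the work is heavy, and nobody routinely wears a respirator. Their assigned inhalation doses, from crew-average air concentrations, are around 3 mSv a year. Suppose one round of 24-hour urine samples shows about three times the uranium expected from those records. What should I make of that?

Before comparing anything, I need to turn the urine results into background-corrected intakes, especially as food and water supply uranium too. I'll get two or three collections each from about five highly exposed workers and unexposed local controls. Net daily excretion, divided by the ICRP uranium prediction for 1 Bq/day over the exposure period, gives intake in Bq/day.

Bioassay intakes several times those from group air sampling are known from thorium-bearing mineral sands. For this ore, that is a risk to test, and I can't transfer the ratio.

I'll check that the crew averages are arithmetic, since geometric means understate cumulative intake, and sample the dustiest workers repeatedly. Then I'll run the model at 5, 10 and 15 µm, with nose and mouth breathing and dissolution rates plausible for this ore. Finer dust or mouth breathing may narrow the gap while raising dose per becquerel.

The comparison won't establish which intake is right. If the excess disappears after background correction, I'll recheck occasionally. If it persists, I'll tighten dust controls and investigate the samplers and particle size.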